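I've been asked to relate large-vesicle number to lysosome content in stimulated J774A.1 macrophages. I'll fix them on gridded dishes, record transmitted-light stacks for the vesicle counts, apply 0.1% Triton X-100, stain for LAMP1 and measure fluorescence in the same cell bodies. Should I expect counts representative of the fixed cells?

I have fragile attachments and an extracting agent in one protocol. That combination often produces false scarcity, because the least secure material departs before anyone measures it. These vesicles certainly qualify, since 0.01% SDS plus 0.004% Triton dislodges them. Counting them after immunostaining would call for 0.0015% SDS plus 0.0006% Triton for eight minutes and one gentle wash, and I might still lose half.

But the loss has to precede the measurement to bias it. My counts come from stacks recorded before any detergent touches the dish. Afterwards I need only the cell bodies, which stay put and can be found again on the grid.

So I expect the counts to reflect the visible vesicles attached after fixation, even if the same cells look bare later. I'll use the ordinary Triton step and apply no correction for staining losses.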